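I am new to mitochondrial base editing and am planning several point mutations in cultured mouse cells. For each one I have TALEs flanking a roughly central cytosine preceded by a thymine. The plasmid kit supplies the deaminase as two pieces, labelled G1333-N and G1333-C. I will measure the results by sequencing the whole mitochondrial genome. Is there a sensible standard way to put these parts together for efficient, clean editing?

For each site, find which strand carries the cytosine. The TALE recognizing that strand gets G1333-N, and the TALE recognizing the complementary strand gets G1333-C. Orientation influences which strand is deaminated, so one fixed layout will serve some targets badly. This default comes from one mouse cell line, so confirm it against the swapped pair.

If editing elsewhere in the genome exceeds untreated levels, make less editor. A hammerhead ribozyme after the stop codon, T2A-joined monomers or both can bring it near background. Remeasure the intended edit afterwards, as it may decline.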